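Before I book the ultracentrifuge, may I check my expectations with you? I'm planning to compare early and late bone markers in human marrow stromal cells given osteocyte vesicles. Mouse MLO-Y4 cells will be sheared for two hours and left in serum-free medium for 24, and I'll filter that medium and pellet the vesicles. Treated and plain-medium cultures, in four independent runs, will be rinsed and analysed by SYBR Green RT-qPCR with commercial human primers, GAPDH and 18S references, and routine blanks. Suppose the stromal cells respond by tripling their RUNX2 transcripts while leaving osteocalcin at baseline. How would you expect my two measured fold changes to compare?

My first thought is that the vesicles bring mouse RNA with them, and human primers aren't necessarily human-specific. RUNX2 is well conserved, so cross-amplification is possible. Osteocalcin is abundant in MLO-Y4 cells, but its sequence is more divergent, making efficient priming less likely. To turn an unchanged result into a doubling, mouse template would have to supply as much signal as the whole human culture. Vesicles carry very little mRNA, much of it fragmented, and only some will survive uptake, incubation and rinsing. I'd expect a small contribution. The 18S primers will almost certainly recognise mouse RNA, but the recipients' own ribosomes should swamp it.

Then I wonder what else the handling delivers. Shearing and serum withdrawal will kill some cells, releasing RNA and DNA, while pelleting collects protein aggregates alongside vesicles. However, filtration removes intact cells and large debris, the main potential sources of mouse template, and rinsing removes most unbound material. The filter and tubes will also retain some vesicles. These effects could alter the dose or what causes the response, but they wouldn't hide a tripling that has actually happened.

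Finally, SYBR Green reports any double-stranded product. Osteocalcin is scarce in undifferentiated stromal cells, so primer dimers or genomic DNA could set a false floor. That background would need to rival the real signal and differ between groups to create an apparent change. I see little reason to expect this, and melt curves and blanks, including a no-RT reaction, should reveal it.

I'd therefore expect roughly threefold for RUNX2 and roughly onefold for osteocalcin, with RUNX2 crossing threshold about 1.6 cycles earlier after normalisation. That would fit an early osteogenic response without late-marker induction. Running one dose of vesicles alone through the assay would cheaply confirm that carryover is negligible, but I'd go ahead and book the ultracentrifuge.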